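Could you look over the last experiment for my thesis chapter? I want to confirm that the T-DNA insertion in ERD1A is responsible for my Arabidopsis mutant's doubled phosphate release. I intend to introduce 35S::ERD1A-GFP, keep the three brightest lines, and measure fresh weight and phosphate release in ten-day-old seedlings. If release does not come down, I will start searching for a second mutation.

Build ERD1A-GFP with its native promoter, because that version restores normal release in the knockout. Assay several independent lines beside wild type and your mutant, expressing release per gram of tissue over the same period.

Your brightest 35S lines could send you after a mutation that doesn't exist. Strong ERD1A overexpression repairs growth while driving phosphate release to double or triple the wild-type rate, as high as your mutant's or higher.

Hold off on the search. If the native-promoter lines release wild-type amounts, attribute the phenotype to the insertion.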